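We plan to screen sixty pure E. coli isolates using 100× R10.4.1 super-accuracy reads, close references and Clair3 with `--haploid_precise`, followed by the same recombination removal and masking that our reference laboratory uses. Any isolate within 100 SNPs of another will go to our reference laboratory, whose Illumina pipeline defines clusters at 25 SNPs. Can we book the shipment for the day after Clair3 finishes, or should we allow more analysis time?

Best answer: A rigid filter sits upstream of your selection, so ask whether it could cost you a real but odd-looking case. That happens in fly screens, where choosing mutants by PCR band size discards lines that look normal yet lack the protein.

Clair3's haploid option can similarly drop true SNPs that it labels heterozygous, shrinking some distances and inflating others. That matters when a few SNPs decide the outcome. But in Enterobacterales, pairs within 25 SNPs by Illumina generally stay within 25 by Clair3, and occasionally land slightly above. Your cutoff of 100 comfortably covers that. An underestimated distance merely sends an extra isolate, and Illumina makes the final decision.

Book the shipment as planned, and pick the isolates straight from the Clair3 distance table.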